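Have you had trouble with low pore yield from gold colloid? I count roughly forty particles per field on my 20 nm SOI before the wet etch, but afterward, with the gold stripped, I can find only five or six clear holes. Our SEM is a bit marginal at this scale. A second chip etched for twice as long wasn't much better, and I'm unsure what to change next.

Low yield is a common problem with colloid-catalyzed etching, though your count may be too pessimistic. Since doubling the time barely helped, either many particles never start etching or the pores stay below your SEM's resolution. In silicon this thin, gold about as wide as the film is thick, or larger, can leave pores of only about 5 nm.

Image an etched chip before stripping the gold, ideally tilted, because gold is much easier to see than an empty pore.

- If particles remain on top with no etching beneath, suspect poor contact through oxide or ligands. Use citrate gold, and deposit it straight after a 30 to 60 second dip in 1 to 2% HF. Avoid polymer adhesion layers, or remove organics with about ten minutes of UV ozone before etching. Use fresh peroxide too.
- If most have sunk, you're probably undercounting, or some have wandered sideways and stopped short. A few minutes in dilute HF will undercut the buried oxide beneath through pores, leaving much larger cavities to count.
- If most have vanished without leaving cavities, they're detaching too early. Dry the chip after deposition and etch without agitation.

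I'd try the undercut on an existing chip first, since it could show that nothing needs changing. Elongated cavities suggest gold cutting slits sideways, in which case try about 20 mM peroxide with concentrated HF. If the results remain ambiguous, get TEM on a released membrane, since larger gold is unlikely to give larger holes. Check whether your starting fields contain five or six clumps, too, as those could account for all the clear holes.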